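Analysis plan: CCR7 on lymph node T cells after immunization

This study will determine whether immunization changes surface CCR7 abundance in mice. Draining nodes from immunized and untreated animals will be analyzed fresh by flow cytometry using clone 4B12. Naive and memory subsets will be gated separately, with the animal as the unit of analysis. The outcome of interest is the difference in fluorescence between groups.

Immunization may raise local CCL19, which can block 4B12 binding and make surface receptor appear lost. The primary analysis will therefore test whether stripping ligand changes the group difference.

Because evidence for this approach is limited and inconsistent, a pilot will verify masking on control cells loaded with CCL19 on ice. It will identify the shortest acid exposure, within about 15–60 seconds, that restores staining and preserves viability, lineage markers and unloaded-cell CCR7.

Each animal's cold suspension will be split between mock treatment and ice-cold 0.2 M acetic acid containing 0.5 M NaCl. After immediate neutralization and two washes, aliquots will be stained identically, with viability dye and separate fluorescence-minus-one controls.

We will report both background-subtracted medians, S, and the approximate masked fraction, 1 − S(mock)/S(acid), for each subset. Recovery to washed control levels will be described as consistent with occupancy and followed by ligand measurement. Convergence through falling control signal will be flagged as possible acid damage. Residual differences will prompt permeabilized staining and mRNA analysis.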